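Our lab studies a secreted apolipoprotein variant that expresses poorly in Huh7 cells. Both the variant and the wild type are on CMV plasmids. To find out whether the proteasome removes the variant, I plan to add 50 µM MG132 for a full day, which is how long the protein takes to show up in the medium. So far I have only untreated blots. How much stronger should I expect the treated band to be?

**Best answer:** It could be severalfold weaker, in lysate and medium alike. Prolonged, high-dose MG132 can deplete a transgene's mRNA even under a constitutive promoter. Cellular protein at steady state is roughly P = t × m / (d + s), where m is mRNA and t, d and s are the rate constants for translation, degradation and secretion. When secretion dominates, reducing d gains little, while losing m costs a lot.

Concentrate your medium so that you can shorten the exposure. Pilot 1–10 µM for 2–8 hours against DMSO, and choose the mildest treatment that accumulates polyubiquitin while preserving viability and transgene mRNA.

Above all, measure that mRNA in every condition you blot. Use DNase, controls without reverse transcriptase and stable reference genes, and calculate 2^(−ΔΔCt). Compare it with protein in lysate, medium and pellet. If both mRNA and protein fall, the blot is inconclusive, so run a short chase and confirm with epoxomicin.

This reversal rests on limited evidence, and MG132 raises CMV expression in some systems, so let your qPCR establish the direction.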